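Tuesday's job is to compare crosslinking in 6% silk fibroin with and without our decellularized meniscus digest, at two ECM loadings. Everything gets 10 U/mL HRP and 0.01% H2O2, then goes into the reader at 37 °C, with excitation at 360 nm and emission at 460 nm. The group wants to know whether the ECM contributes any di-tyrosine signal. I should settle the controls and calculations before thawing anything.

My instinct is to subtract the starting value, but ECM's own fluorescence can sink for about ten minutes under HRP and peroxide, more deeply at higher doses. A real gain could come out negative. Leaving peroxide out of a control would remove the very loss I need to see.

So I'll run each ECM loading alone with both reagents, plus enzyme-free wells for drift. I'll read before peroxide, straight afterward, and every two minutes. F(0) will be the pre-peroxide value, or the next reading if dilution matters.

The timing is known from only one ECM source, so I'll locate tmin, the bottom of each averaged ECM trace, myself. From there, E(t) = F(t) − F(tmin), and I'll log D = F(0) − F(tmin). Earlier ECM crosslinking stays unresolved.

Silk and blends get F(t) − F(0). I'll plot each blend against silk plus E(t). An excess could mean extra crosslinks or a smaller dip, and I can't tell which. If adding D to a blend's plateau changes my answer, I'll call it unresolved. Gelation needs its own test.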